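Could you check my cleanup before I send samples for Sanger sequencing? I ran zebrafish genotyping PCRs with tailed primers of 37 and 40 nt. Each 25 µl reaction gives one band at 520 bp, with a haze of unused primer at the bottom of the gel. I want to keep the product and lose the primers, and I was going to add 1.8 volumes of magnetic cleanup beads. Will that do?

The usual cleanup uses 1.8 volumes of beads, and its weakness is that it loses very short strands. That matters when you want to keep single-stranded DNA of roughly 20–70 nt, where even 40% isopropanol leaves most of a 37-mer unbound. Your product is a 520 bp duplex, however, so it binds readily, and losing the primers is your aim. Go ahead with 45 µl of beads per reaction and no isopropanol. Bind for five minutes, collect on the magnet, wash twice with 80% ethanol, dry briefly and elute.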